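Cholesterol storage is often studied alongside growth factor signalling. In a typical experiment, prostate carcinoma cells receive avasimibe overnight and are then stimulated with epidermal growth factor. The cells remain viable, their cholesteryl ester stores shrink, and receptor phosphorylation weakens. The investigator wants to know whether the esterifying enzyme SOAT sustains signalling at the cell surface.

The usual first move is to credit SOAT. However, limited T cell evidence shows that avasimibe also suppresses glucosylceramide synthase. Measure plasma membrane hexosylceramide and ceramide, and divide their ratio after treatment by the vehicle ratio. Values consistently below one suggest synthase suppression. Then test signalling with pactimibe, matched for ester depletion, and with the selective synthase inhibitor eliglustat. Reproduction by eliglustat alone favours the synthase, whereas reproduction by pactimibe alone, with sphingolipids unchanged, favours SOAT. If both work, both enzymes may contribute. The older inhibitor D-PDMP is too unselective to decide.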